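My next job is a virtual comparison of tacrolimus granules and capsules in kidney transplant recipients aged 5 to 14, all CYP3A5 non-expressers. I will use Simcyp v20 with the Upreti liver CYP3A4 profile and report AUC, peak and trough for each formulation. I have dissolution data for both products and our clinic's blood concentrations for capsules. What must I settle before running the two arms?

I need to choose the intestinal curve myself. Picking Upreti leaves gut CYP3A4 flat at the adult level, which overpredicts oral tacrolimus AUC about twofold in such children. I'll copy the liver ontogeny parameters into the gut. That removes most of the AUC bias, though I should expect high peaks and somewhat low troughs.

Since results vary between labs, I'll first hold the liver fixed and test flat and Upreti guts against our capsule AUCs, peaks and troughs across age. Then I'll lock the better-supported setting for both formulations.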